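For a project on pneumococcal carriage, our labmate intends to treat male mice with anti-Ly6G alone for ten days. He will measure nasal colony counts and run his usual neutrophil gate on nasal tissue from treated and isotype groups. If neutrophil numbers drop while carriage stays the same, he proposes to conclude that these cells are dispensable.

That verdict could dismiss a subset still present. During first *Bordetella pertussis* infection in C57BL/6 females, anti-Ly6G plus secondary depletes nasal Siglec-F− neutrophils less reliably than Siglec-F+ ones, which a pooled count conceals. Labs' findings are mixed, and his pathogen, males and regimen fall outside that evidence, so he needs his own check. He should detect Ly6G intracellularly, as dosing masks it outside, and count each Siglec-F subset against colonised controls harvested that day. If either misses a preset depletion threshold, he should withhold the word "dispensable".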